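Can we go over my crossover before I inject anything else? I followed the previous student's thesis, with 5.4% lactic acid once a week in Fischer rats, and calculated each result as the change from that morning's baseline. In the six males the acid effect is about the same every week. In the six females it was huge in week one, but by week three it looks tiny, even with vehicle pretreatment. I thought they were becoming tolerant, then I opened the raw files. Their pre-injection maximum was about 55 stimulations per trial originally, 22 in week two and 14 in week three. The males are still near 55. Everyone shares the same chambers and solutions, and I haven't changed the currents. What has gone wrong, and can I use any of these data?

Stop the acid injections and have the vet see the females today. Most likely 5.4% is too strong for them. Female Fischer rats can need only about a third of the male concentration, and one 5.4% injection can depress their responding for two weeks or more. Why is unclear, but chemical peritonitis or adhesions need ruling out. The apparent tolerance is a floor effect, because a rat earning 14 stimulations has little left to lose.

Check weights, food intake, feces, posture and abdominal tenderness in both sexes, and ask about analgesia and necropsy of any rat euthanized. Check the dilution and injection volumes too, as a fixed volume would give the much smaller females a higher dose. If they are healthy, inspect headcaps and electrode impedance, though six failures confined to one sex are unlikely. Estrous cycling wouldn't explain this steady collapse.

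Week one is usable as a small between-subjects comparison within each sex, though such severe suppression could mask analgesia in the females. The males' later data are probably usable if they pass examination. The females' later sessions can't measure analgesia, and renormalizing won't rescue them, so report the raw baseline decline and why you excluded them.

Report this to your supervisor and animal welfare committee before restarting, probably with new females. The sex difference isn't consistent across labs, so check it by piloting 0.56 to 1.8% at 1 mL/kg in females, aiming for partial suppression similar to the males' with next-day recovery. Analyze the sexes separately if concentrations differ, and inject only when baseline is within about 20% of its original value. If it still drifts, give each rat acid only once.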